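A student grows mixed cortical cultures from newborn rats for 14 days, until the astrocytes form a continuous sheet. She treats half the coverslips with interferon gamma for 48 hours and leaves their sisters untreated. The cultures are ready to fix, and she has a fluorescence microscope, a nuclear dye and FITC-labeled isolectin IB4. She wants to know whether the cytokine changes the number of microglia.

**1. Most people would first count IB4-positive cells in each group. Why could that mislead her?**

On an astrocyte sheet, IB4 can make round, activated microglia bright while ramified ones barely differ from the background. Lowering the threshold brings in the background as well. If half the microglia are ramified, she could miss up to half. Untreated coverslips should lose the most, so a treatment that merely makes cells round and bright could seem to multiply them.

**2. How should she obtain the counts?**

She should base totals on Iba1, which marks both shapes. She fixes for 25 minutes in 4% paraformaldehyde, permeabilizes with 0.1% Triton X-100 and blocks for two hours in 2% donkey serum. Every coverslip receives rabbit anti-Iba1 overnight at 4°C, starting at 1:800 and titrated to show fine processes in untreated cells. A Cy3 secondary follows for one hour, then the nuclear dye and FITC-IB4 in buffer containing calcium. Sister cultures are stained together.

She photographs ten or more random fields per culture at constant settings, without consulting the lectin channel. Every nucleus inside an Iba1-positive body counts, and dividing by the imaged area gives total density. Separately, she counts round cells whose IB4 signal clearly exceeds that of nearby astrocytes, using size and intensity limits fixed against coded, hand-scored images. The round fraction is the number of round, IB4-bright, Iba1-positive cells divided by the Iba1 total. Calling a rise in that fraction activation needs support from MHC II or IL-6.

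**3. How can she tell whether IB4 misses cells in her hands?**

The evidence for the loss is only qualitative, so she should measure it. On untreated, double-stained coverslips, she scores lectin first, uncovers Iba1, and calculates the proportion detected for each shape. A sugar-competition control cannot answer this question, because it tests only whether the binding is specific.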